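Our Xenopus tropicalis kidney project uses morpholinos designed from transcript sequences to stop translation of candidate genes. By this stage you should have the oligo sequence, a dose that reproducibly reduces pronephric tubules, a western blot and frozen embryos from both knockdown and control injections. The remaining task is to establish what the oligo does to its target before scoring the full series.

Test every intended translation blocker for altered splicing by RT-PCR, because a weaker western band fits either mechanism.

1. Align the target with genomic sequence, since cDNA conceals introns. An oligo bridging two exons can cause intron retention through only about 12 contiguous matches. Support for this is sparse, and no minimum length is established. An oligo contained in an internal exon can cause skipping, even over the start codon.
2. Amplify from embryos given the phenotyping dose, since lower doses may miss the effect. Bracket the junction or the whole targeted exon. Retention gives the normal length plus the intron, and skipping gives the normal length minus the exon. Long introns amplify poorly and need an intronic primer.
3. Treat with DNase, include a tube without reverse transcriptase and require enrichment over control siblings, because DNA and ordinary precursors also give upper bands. Sequence abnormal products.
4. Measure normal message against a reference transcript, as nonsense-mediated decay can erase retained RNA.
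5. Repeat with a non-overlapping oligo and examine paralogue splicing to assess specificity.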